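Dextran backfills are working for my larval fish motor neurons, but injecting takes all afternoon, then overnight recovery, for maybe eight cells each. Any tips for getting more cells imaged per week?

Assuming these are 4 to 6 dpf zebrafish and you're imaging calcium, try bath loading, which can label most local motor neurons the same day, probably through their axons. Anesthetize and peel the midbody skin on both sides, leaving the muscle intact. Dissolve 50 µg Calcium Green-1 AM in 20 µL Pluronic F-127:DMSO (1:4), dilute 1:50 in Ringer's, bathe for a full hour in the dark, and wash thoroughly. A few labeled cells may not be motor neurons, so check selectivity with Rhod-2 AM as a red stand-in in a motor neuron GFP line.

Longer term, mnx1:Gal4 crossed to UAS:GCaMP6s or 6f labels dozens of motor neurons per segment, and your afternoon becomes a short sorting session. For anatomy alone, mnx1:GFP will do. Raising a line takes about three months, so ask a nearby lab for embryos or adults. A nacre background, which lacks body melanophores, also makes the cord easier to see.

If you keep doing backfills, run them as a batch. Pull needles beforehand, line up 10 to 20 anesthetized larvae in agarose grooves, and inject down the row with a pressure injector, keeping them moist. Use 10 kDa dextran at about 10 to 25%, and spin it down first to reduce clogging. Dextran uptake is mainly through damaged axons, so two or three small injections in neighboring myotomes, across the path of the ventral nerve, usually label more cells than one large deposit. A 3 kDa dextran fills faster if your dye comes in that size. Try the changes on half a batch, and check that those fish still swim normally.

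Screen under a fluorescence dissecting scope the next morning and mount only the best, five or six per dish, on their sides with the injected side toward the objective. Frame two or three segments at once so that each trial captures several cells. The label lasts for days, so one injection session can supply two imaging days if your age window allows. Two staggered clutches a week would then give you four days on the microscope.

If you need isolated cells for morphology, inject an mnx1-driven plasmid with Tol2 mRNA at the one-cell stage, about 25 pg of each. You can do a couple of hundred embryos in an hour and select the good mosaics. Save backfills for experiments where you need to choose cells by their target muscle.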